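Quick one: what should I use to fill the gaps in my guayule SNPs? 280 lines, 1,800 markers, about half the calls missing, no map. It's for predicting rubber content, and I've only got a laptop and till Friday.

Start with the EM imputation in the R package rrBLUP, then try random forest. EM was designed for unordered GBS markers with lots of missing calls, needs no map, and should run in minutes on your laptop.

Put lines in rows and markers in columns, coded -1/0/1 with NA for blanks. Drop lines missing more than about 80% of calls, then run A.mat(X, impute.method="EM", max.missing=0.7, min.MAF=0.05, return.imputed=TRUE). This returns both the filled genotypes and the relationship matrix, which you can pass to kin.blup with your rubber content means, adjusted for trial and block. Leave the filled values as fractions, since rounding throws away information.

Run the same thing with impute.method="mean" as your baseline, and use that if EM gives trouble. With half the calls missing, though, means can cost you accuracy by pulling lines toward the average. Random forest, through missForest (ntree=100, maxiter=10), tends to predict well but may take a day, so start it tonight once you have a result in hand. Skip Beagle, which relies on marker order.

Compare the options by fivefold cross-validation on rubber content, repeated about ten times with identical folds, and try missingness cutoffs of 0.4, 0.6 and 0.8 with EM while you're there. Don't reject a method for recovering masked calls poorly. Even with R² near zero it can predict better than means, possibly because faint signals add up across markers. A gain isn't guaranteed, and if the correlations differ by only 0.01 or 0.02, keep your original settings.

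Guayule's biology may matter more than the imputation. Apomictic lines can be nearly identical, so look for them in the relationship matrix and keep each such group in one fold, or your accuracy will be inflated. Ploidy also varies. Diploid coding is a workable approximation for Friday, but include ploidy as a fixed effect if you know it.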